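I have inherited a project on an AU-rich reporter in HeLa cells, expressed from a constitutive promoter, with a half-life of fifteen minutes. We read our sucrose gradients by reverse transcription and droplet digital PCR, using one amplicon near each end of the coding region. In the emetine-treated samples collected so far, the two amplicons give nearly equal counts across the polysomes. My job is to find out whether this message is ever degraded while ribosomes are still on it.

Most people would first run more droplets and replicates. That would tighten my error bars, but I would still be seeking a tiny difference between two large numbers. The promoter keeps supplying intact molecules, which count in both assays and swamp any fragments. I need to cut off that supply while existing molecules move into decay.

The main decision is how long to wait. Intact RNA falls roughly as 2^(−t/half-life), so fifteen minutes leaves half, while an hour leaves about 6%. I will start with one half-life, allowing for some further loss before harvest.

1. I will add actinomycin D to 5 µg/mL and wait fifteen minutes.
2. Leaving it in, I will add emetine to 100 µg/mL for ten minutes to prevent ribosome runoff.
3. I will lyse in hypotonic buffer with 0.2% Triton X-100, clear the extract, and run a 15–40% sucrose gradient.
4. I will make random-primed cDNA from each fraction and count both amplicons, calibrating their ratio against intact reporter RNA. Decay moving 5′ to 3′ behind ribosomes should leave excess 3′ copies in the polysomes.
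5. In parallel, I will try a seven-minute wait and emetine alone, keeping whichever gives the highest 3′ to 5′ ratio with adequate counts.
6. I will check that actinomycin D leaves the absorbance trace unchanged. I will also replace emetine with 2 µg/mL harringtonine for five minutes, which should move translated RNA into lighter fractions.

Support for this enrichment is qualitative and comes mostly from one fly cell reporter, so those comparisons must tell me whether it transfers to HeLa. PCR does not show length, so I will confirm shortened species on a Northern blot. Since I am inflating the fragment share deliberately, I cannot report it as a steady-state level or turn it into a decay rate.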